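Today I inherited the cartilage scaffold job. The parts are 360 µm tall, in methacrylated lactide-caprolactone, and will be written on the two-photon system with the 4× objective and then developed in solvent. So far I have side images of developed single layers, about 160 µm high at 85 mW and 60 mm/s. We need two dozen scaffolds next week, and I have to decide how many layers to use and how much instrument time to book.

On paper, three layers 100 µm apart reach 2 × 100 + 160 = 360 µm. However, my images only show that an isolated layer survives. A stack also needs joints that withstand solvent, and overlapping layers can emerge squat, twisted or not at all. The likely reason is that each elongated voxel is strongly crosslinked only in its core, though that is an inference. I should be ready for a spacing near a fifth of the single-layer height, around 30 µm. Support for that ratio is narrow, so it only tells me where to look.

1. I will map the powers and speeds at which single layers remain after development. Seeing them just after writing does not count.
2. Within that range, I will print 100 × 100 × 360 µm blocks, crossing spacing with power at several speeds. I will use the same substrate treatment and 2 µm line spacing as for the scaffolds.
3. My spacings will run from 10 to 100 µm in 10 µm steps, reaching below a tenth of 160 µm. This matters most, because a sweep confined to wide spacings could fail everywhere.
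4. I will develop the blocks by the scaffold protocol and take side views by two-photon fluorescence. I will note survival and shape, then plot height divided by 360 µm against spacing.
5. Short, misshapen or missing blocks will send me to closer layers. I should not expect more milliwatts or a slower beam to rescue them. If blocks are whole but too tall, I will suspect overcuring, which very close layers can cause.
6. I will adopt the widest spacing that dependably gives whole blocks near 360 µm, then increase speed while that remains true. Only then can I work out the booking.
7. I will image the first scaffold before and after development, and recalibrate if the resin, developer or objective changes.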